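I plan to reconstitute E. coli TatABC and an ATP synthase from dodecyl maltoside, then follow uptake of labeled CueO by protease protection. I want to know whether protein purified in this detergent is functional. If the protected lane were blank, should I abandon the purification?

Not yet. When reconstituted from octyl glucoside, good E. coli TatABC is essentially inactive until the glycolipid MPIase is added, though that requirement is not established for your detergent. Count all protected CueO, cleaved or not. If there is none, check the pH gradient with ACMA and the voltage with oxonol. If energization is poor, fix it and repeat the assay. If well-energized vesicles still fail, try fusing in liposomes carrying purified MPIase and diacylglycerol, each at 5% of final phospholipid, by three rounds of freezing, thawing and sonication.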